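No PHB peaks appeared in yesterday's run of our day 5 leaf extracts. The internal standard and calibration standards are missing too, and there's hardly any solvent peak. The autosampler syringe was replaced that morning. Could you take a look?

My best bet is that the new syringe isn't delivering sample. Losing the solvent peak and standards too points to the injection, so your extracts are probably fine.

- The syringe may be seated wrongly or blocked. Check that the plunger is captured by its drive, and that the needle length and syringe volume match the autosampler settings. Remove it and draw solvent by hand, replacing it if it won't fill and expel cleanly.
- The needle may not reach the liquid. Check the sampling depth and vial levels, and use inserts for small volumes.
- The new needle may have damaged the septum, causing a leak. Replace the septum, check the liner for fragments and run a leak check.

The quickest test is to inject 1 µL of a calibration standard manually with a syringe you trust. Normal peaks put the fault in the autosampler or its syringe. If they are still missing, check the inlet, split ratio, carrier flow and column connections, then the detector. On GC-MS, the solvent delay normally hides most of the solvent peak, so compare with an earlier good run.

Meanwhile, replace the pierced caps and keep the extracts cold. Once fixed, run a solvent blank and one standard before repeating the whole sequence, including calibration. The internal standard should correct for modest solvent evaporation. If the standards return but the leaves stay blank and your pathway is cytosolic, the polymer may need longer to build up, so try re-infiltrating on day 5 and harvesting on day 13.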